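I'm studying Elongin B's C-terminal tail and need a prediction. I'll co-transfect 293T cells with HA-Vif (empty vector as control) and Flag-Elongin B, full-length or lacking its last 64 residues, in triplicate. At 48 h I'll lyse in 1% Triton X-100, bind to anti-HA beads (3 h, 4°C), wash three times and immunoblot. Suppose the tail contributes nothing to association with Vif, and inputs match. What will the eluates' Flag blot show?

Expect a clear full-length Flag band with HA-Vif, little or no truncated protein, and only background with empty vector.

Elongin B has 118 residues, so your deletion leaves just 1–54. Could that remove more than the tail? It does, because the ubiquitin-like domain extends to roughly residue 80. You lose part of that fold and some Elongin C contacts. Since Elongin B joins Vif mainly through Elongin C, the fragment should fail to co-precipitate even if the tail is irrelevant. Matching inputs show expression, not folding.

To test the tail, remove only the last 20–34 residues and confirm by Flag immunoprecipitation that the mutant still binds Elongin C.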